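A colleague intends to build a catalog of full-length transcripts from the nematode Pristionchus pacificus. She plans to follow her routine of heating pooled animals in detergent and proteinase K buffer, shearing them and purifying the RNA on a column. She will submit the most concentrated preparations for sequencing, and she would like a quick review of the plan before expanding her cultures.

In C. elegans, this routine degrades RNA without noticeably reducing yield, so concentration is a poor basis for choosing samples. Whether Pristionchus suffers the same damage is not established. She should divide one culture into pools and extract half her usual way. The others should go undigested into RNAlater on dry ice, followed by bead-milling in RLT and column purification. If only the chilled pools reach an RNA Quality Number of 8, she should switch. If her routine reaches 8, she can keep it. If both score poorly, she should first look for RNase contamination or handling delays.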